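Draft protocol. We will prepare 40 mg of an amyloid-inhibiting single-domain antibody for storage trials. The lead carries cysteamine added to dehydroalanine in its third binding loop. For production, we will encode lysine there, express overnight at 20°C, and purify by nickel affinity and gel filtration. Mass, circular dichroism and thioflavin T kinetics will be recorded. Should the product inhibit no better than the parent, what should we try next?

Comments. The lead and the production batch reach their similar side chains by different routes. Whatever else a route does to a molecule is liable to disappear when that route is dropped. Passing through dehydroalanine erases the alpha-carbon stereocenter and leaves a D/L mixture after addition, while the ribosome supplies only L. The benefit might reside in the D epimer or in a subtly rearranged loop, though neither is established.

Weak inhibition could thus send you troubleshooting a sound purification, or discarding a real hit. Lysine can miss the gain even when given the same treatment, although how often is unknown. Return to the chemically made protein:

1. Express the cysteine precursor, reduce it and desalt it.
2. In a pilot, treat 75–100 μM protein with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C.
3. Add 500–1,000 equivalents of cysteamine for about an hour, setting both reaction times by LC-MS.
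4. Assay parent, adduct, lysine variant and treated lysine variant in one dilution series.
5. If only the adduct improves inhibition, scale up the chemistry and reassay each batch.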